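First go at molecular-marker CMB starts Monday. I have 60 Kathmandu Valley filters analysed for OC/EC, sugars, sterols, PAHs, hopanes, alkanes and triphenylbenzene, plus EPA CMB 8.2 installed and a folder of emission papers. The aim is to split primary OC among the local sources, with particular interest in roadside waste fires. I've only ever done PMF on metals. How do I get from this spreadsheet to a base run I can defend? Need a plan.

Build a small model with local profiles and get it working on five samples before running all 60. Unlike PMF, CMB fits each sample separately, so your defence rests on profile choice.

Start with the data. Blank correct, put everything in µg/m³, and assign uncertainties, typically 20% for organics combined in quadrature with a detection limit term. Replace nondetects with half the limit and an uncertainty of five sixths of it. Express profiles as fractions of OC, with uncertainties and a compatible OC/EC protocol. Run the supplied example, then copy its file layout, as species codes must match exactly.

Take garbage, biomass and brick kiln profiles from the NAMaSTE measurements in Nepal (Jayarathne and colleagues, 2018), and use the Kathmandu CMB study by Islam and colleagues (2020) as your benchmark. Begin with garbage, one biomass profile, diesel, gasoline, vegetative detritus and LPG, using a natural gas profile if necessary. LPG is widely burned in the valley, and although it emits little OC and has no unique tracer, omitting it can push its PAHs onto garbage and inflate that estimate, even with triphenylbenzene fitted. Add coal if picene or kiln activity supports it, and test dung if stanols are present.

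Fit EC, levoglucosan, triphenylbenzene, two or three hopanes, the heavier PAHs and C27 to C33 alkanes, adding sterols where the profiles report them. Use OC as the total, never as a fitting species, and don't treat unreported profile species as true zeros. Keep the default effective variance fit, with source elimination off initially so negative contributions show.

Aim for R² above 0.8, chi-square below 4, residuals within ±2 and calculated/measured ratios of 0.5 to 2. Merge collinear sources, most likely the vehicles. Expect substantial unapportioned OC, including secondary material, and don't force closure.

Then freeze the setup, run everything, and swap garbage and biomass profiles one at a time. Rerun without LPG too and compare every source, since the size of that effect is uncertain and fit statistics may barely move. Check in the MPIN matrix whether triphenylbenzene or shared PAHs and alkanes drive garbage. Triphenylbenzene yield depends on plastic content and burning conditions, so report the range alongside your base estimate, and call it open waste burning, since the chemistry cannot distinguish roadside fires from dump fires.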